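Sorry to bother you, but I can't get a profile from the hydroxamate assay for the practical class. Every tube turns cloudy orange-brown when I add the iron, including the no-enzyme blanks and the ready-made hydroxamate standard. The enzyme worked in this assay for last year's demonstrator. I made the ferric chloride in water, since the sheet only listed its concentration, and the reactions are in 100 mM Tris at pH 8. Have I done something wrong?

The likely problem is that your ferric chloride needs to be made up in acid, which the sheet should have told you. In water alone, it meets the pH 8 Tris and precipitates as orange-brown ferric hydroxide. The coloured hydroxamate complex you want to measure forms in acid. Since the blanks and standard also go cloudy, there's no reason to suspect the enzyme.

A common stop reagent is 10% (w/v) ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. For 100 mL, add about 6 mL of concentrated HCl to 70 mL of water in a fume hood, dissolve 10 g of the iron salt and 3.3 g of TCA, and make up to volume. You can keep the sheet's iron concentration if it differs. Start with fresh solid, and wear gloves and eye protection. The reagent is corrosive, so add that to the class safety notes.

Try it first on just a blank and the standard, both in full reaction mix, adding an equal volume of reagent. The blank should be clear yellow and the standard clear red-brown to purple. If either is still cloudy, check with pH paper that the mixture is around pH 1, and add more acid if needed, since the Tris and neutralised hydroxylamine both consume it. If haze persists at that pH, check for phosphate in your stocks and try more iron reagent. Cloudiness only in the enzyme tubes is precipitated protein, which a five-minute spin will remove.

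Read the supernatants at 540 nm against the no-enzyme blank, at a consistent time after stopping, because the colour can fade. The cloudy tubes aren't worth rescuing, so run the profile afresh, with hydroxylamine neutralised that day. If the standard works but the reactions stay pale, try fresh ATP and a longer incubation. Once it works, write the acid into the sheet for next year's demonstrator.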